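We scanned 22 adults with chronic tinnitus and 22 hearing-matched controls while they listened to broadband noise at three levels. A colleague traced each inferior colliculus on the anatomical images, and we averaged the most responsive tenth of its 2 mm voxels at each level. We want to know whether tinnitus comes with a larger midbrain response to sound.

Each amplitude is 100 × mean condition coefficient / mean baseline signal in the selected voxels. A template colliculus holds about 30 voxels, so three determine the answer. A wider tracing offers different candidates, possibly including vessels.

Write the measurement as M = A + b, where A is the true response and b is the error from outlining and selection. Subtracting controls from patients gives ΔM = ΔA + Δb. The error cancels only if Δb = 0, yet outlining can affect patients more, enough for an increase to vanish under a template.

To expose this, build an atlas mask and group-blind tracings, declaring one analysis primary. In each, select the top 10% both by each level's t-statistic and by one omnibus F-test. Add whole-mask averages.

With selection fixed, calculate D = M(traced) − M(template) for each person. A drops out, so comparing D between groups tests unequal outline effects, which lost significance alone cannot establish.

Report every combination's group difference and confidence interval. Claim an increase only if its direction and rough size survive both outlines. Evidence for this sensitivity is thin, and D cannot identify the more accurate outline.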